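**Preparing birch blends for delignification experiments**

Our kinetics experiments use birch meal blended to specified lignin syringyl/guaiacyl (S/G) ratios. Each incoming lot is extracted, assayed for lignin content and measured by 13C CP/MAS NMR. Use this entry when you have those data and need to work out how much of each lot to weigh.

The customary subtraction of a softwood spectrum roughly halves S/G, probably because softwood's 153 ppm shoulder strips out real S. Lots rank sensibly, but blends miss their targets.

1. Fit one typical lot with peaks at 153 (S), 148.5 and 146.5 ppm (both G), to define common lineshapes.
2. Fit all lots varying only amplitudes, so areas remain comparable.
3. Divide S area by total G area. Blend using S/(S + G) weighted by lignin content, because ratios do not average.
4. Spot-check by HSQC NMR, since this poplar-derived method has a mixed record elsewhere.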